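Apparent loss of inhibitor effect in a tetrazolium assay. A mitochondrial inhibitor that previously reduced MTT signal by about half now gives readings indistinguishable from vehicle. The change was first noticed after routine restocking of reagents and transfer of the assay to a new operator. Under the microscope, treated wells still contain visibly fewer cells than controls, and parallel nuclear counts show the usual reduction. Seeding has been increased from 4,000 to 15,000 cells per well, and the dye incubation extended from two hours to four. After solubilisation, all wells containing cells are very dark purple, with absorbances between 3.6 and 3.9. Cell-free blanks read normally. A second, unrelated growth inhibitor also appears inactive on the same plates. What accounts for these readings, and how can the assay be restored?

The assay is almost certainly saturated. Nearly four times as many cells and twice the incubation have produced more formazan than the reader can measure. At absorbances of 3.6 to 3.9, less than 0.03% of the light reaches the detector, so wells with very different cell numbers read alike. The nuclear counts show that the inhibitor still works, and saturation also explains why an unrelated compound appears inactive.

To restore the assay:

1. Confirm saturation on an existing plate, if a recent one is available. Dilute the solubilised samples and blanks 1:5 and 1:10 in the same solvent and reread. If treated and vehicle wells separate, the reader was the limit. If they remain alike, formazan production itself probably plateaued, which dilution cannot correct.

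2. Return to 4,000 cells per well and two hours with MTT, typically at 0.5 mg/mL. Read at 570 nm, with a reference at 630 to 690 nm, aiming for vehicle absorbances of about 0.5 to 1.2.

3. Check linearity with the new reagents. Seed a twofold series from 1,000 to 16,000 cells per well and culture for the full assay duration. Choose a density within the linear range that leaves controls subconfluent at the end.

4. Repeat with both inhibitors and parallel nuclear counts. The roughly 50% reduction should return. If absorbances are still too high, check the new MTT stock concentration and the solubilisation volume, then shorten the incubation to one hour.

It is worth asking why the settings were changed. If the new operator was compensating for a weak signal, crystals may have been lost during aspiration or incompletely dissolved. Exclude the saturated runs, and write the density, timing and acceptable vehicle absorbance into the protocol.

Because MTT reduction depends on metabolism as well as cell number, nuclear counts or sulforhodamine B staining are better primary measures of growth with a mitochondrial inhibitor, and either is a good fallback.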